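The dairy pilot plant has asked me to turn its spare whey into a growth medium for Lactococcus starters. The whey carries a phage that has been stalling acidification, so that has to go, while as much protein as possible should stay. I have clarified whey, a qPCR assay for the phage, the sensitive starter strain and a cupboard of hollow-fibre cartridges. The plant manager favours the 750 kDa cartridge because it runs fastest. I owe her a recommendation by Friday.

What matters is how much live phage reaches each culture. A high percentage removed could mean very little, since whatever gets through will multiply.

Pore ratings are only nominal. With oyster herpesvirus, which looks too big to cross 750 kDa, some 5% can pass and kill injected oysters much as the whole dose would. For that virus 500 kDa is the provisional choice. My phage may need something considerably tighter, and I have no evidence yet either way.

I'll run a small portion down through 750, 500, 300 and 100 kDa, concentrating tenfold at each step and passing the permeate along. Once every fraction is back at the original volume, qPCR will give me log10(feed/permeate). Concentration times whey volume will give the load per culture.

The decision will rest on plaque assays and acidification with the sensitive strain, alongside raw feed and phage-free medium. I'll recommend the most open cartridge whose permeate shows no infectivity, then confirm it on whey filtered directly. A blank plate only speaks for the volume plated.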